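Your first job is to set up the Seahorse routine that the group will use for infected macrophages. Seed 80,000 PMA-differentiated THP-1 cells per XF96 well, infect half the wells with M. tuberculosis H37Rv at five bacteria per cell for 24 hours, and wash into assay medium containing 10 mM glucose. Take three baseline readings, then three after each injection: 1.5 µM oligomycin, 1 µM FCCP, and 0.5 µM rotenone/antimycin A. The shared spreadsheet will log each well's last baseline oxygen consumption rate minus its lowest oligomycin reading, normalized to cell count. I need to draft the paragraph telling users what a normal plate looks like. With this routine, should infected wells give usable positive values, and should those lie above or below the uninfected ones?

We are logging the oxygen consumption that oligomycin removes, which estimates respiration coupled to mitochondrial ATP synthesis. That interpretation assumes wells of mammalian cells alone, so we should ask what adding a respiring bacterium changes.

We add 400,000 bacilli per well, and those remaining after the wash may consume some oxygen. However, this dose of oligomycin should have little effect on them, so their contribution appears in both readings and cancels. The same goes for oxygen used by the macrophages' NADPH oxidase. To erase our signal, either would have to rise during the few oligomycin readings by as much as mitochondrial respiration falls, and we have no reason to expect that a day after infection. The FCCP dose might not suit infected cells, but it goes in after both of our readings.

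Could the macrophages have too little coupled respiration left to measure? Strongly activated mouse macrophages can nearly shut it down through nitric oxide, but human THP-1 cells make very little of that. We also have a reasonable seeding density, and 10 mM glucose lets glycolysis support the cells once ATP synthase is blocked. Infection at this dose may kill some cells, but we would expect a substantial monolayer at 24 hours. Taking the lowest oligomycin reading adds a slight upward bias, which should be small beside the real drop.

For the direction, virulent M. tuberculosis at this burden stresses mitochondria, and inflammatory activation tends to move macrophages away from oxidative ATP production. Both point toward a lower value per cell. Cell loss could exaggerate that difference if we divided by the number seeded, so our count should be of the cells remaining in each well.

We can be confident about the sign and moderately confident about the ordering, though we can't specify the size of the gap. We can keep the routine and write: "On a normal plate, oxygen consumption falls after oligomycin in both groups, giving usable positive values. Infected wells are expected to lie below uninfected wells after normalization to cell count."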